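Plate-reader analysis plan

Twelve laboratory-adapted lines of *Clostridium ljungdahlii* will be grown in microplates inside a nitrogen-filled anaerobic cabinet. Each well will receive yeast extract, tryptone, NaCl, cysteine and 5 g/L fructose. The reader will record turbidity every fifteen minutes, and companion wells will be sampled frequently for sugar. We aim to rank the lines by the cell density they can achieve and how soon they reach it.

An immediate ranking could mistake tolerance of iron shortage for growth potential. In this medium, iron runs out before fructose, lowering density and roughly doubling batch time, however well replicate wells agree. Each preculture will therefore be split between plain wells and wells given 20 µM iron(II), equivalent to 5.6 mg/L iron(II) sulfate heptahydrate. Sugar falling linearly while turbidity barely rises will flag a possible shortage, even alongside acidification. Since demand may vary between lines, we will confirm that supplemented wells consume fructose ever faster until depletion, and rank those wells.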